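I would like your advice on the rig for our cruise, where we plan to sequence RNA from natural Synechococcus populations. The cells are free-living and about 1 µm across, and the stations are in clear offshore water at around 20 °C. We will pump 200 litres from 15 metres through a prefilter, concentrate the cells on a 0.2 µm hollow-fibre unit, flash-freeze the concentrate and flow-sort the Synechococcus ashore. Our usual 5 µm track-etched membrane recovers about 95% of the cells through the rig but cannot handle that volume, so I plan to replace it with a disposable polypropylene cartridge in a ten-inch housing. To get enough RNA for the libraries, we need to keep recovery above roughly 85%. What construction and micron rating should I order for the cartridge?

My first thought is to match the old membrane with a 5 µm cartridge, since a 1 µm cell ought to pass. But a track-etched membrane is a thin sheet with straight, uniform holes, whereas a melt-blown or string-wound cartridge is a thick bed of fibres. Its rating describes what it removes, without promising that smaller particles get through. Cells can be intercepted along the way, and seawater screens the charge repulsion that would otherwise discourage sticking to polypropylene.

How much room do I have? If the rest of the rig performs as before, 85/95 is about 0.89, so I can lose only about another tenth of the cells. A 5 µm depth cartridge could plausibly take more than that. Pleating helps by making the medium thinner and lowering the pressure drop, but pleated polypropylene is usually still a fibre mat, so I would also go coarser.

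Would that cost anything? Sorting ashore supplies the purity, so the prefilter mainly has to keep zooplankton and large debris out of the hollow fibres, whose channels are typically hundreds of microns wide. Clear offshore water makes heavy fouling unlikely, and free-living cells will not be lost with the aggregates. Faster flow should also shorten the time in which transcripts can change.

I would order a thin, single-layer pleated polypropylene cartridge rated at 50 µm nominal, avoiding thick-walled and graded-density types. I expect recovery near the present level and am fairly confident it will exceed 85%, though that is an inference from its construction. Before sailing, I would run a full 200 litres of seawater through the rig at working flow and compare total Synechococcus in the feed and concentrate by flow cytometry. I would also strain the thawed concentrate before sorting to protect the nozzle.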